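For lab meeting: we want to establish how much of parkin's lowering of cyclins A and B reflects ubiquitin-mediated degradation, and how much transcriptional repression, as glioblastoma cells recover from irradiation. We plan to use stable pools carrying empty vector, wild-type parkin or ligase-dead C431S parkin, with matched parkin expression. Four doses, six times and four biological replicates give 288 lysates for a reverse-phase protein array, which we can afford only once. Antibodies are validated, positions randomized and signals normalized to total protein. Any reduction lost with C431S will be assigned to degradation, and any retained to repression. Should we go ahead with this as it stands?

Let's start with what the array measures, which is how much cyclin is present. Validated antibodies, randomized positions and total-protein normalization cover the main technical worries. Pools limit clonal quirks, and matched expression rules out parkin dosage. So we should get a good estimate of how much of the reduction needs parkin's ligase activity.

Now we ask whether needing the ligase means that the cyclin is being degraded. Suppose parkin ubiquitinates a transcriptional activator of the cyclin genes, or something upstream of one. Cyclin mRNA falls, protein follows, and C431S abolishes the effect. We would score that as entirely degradation, although cyclin half-life never changed. Conversely, if parkin holds cells in G1 without needing its ligase, APC/C destroys both cyclins, and we would score that contribution as repression.

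Could these routes be too minor to matter? We can't assume so, because both the transcription and the destruction of these cyclins depend strongly on cell-cycle phase, and irradiation redistributes cells among phases. Any effect of parkin on checkpoint recovery will move both. Nor do four doses and six times rescue us, since reduced synthesis and faster removal can give the same abundance curve. With only one array, we risk spending the budget on a precise split that we cannot interpret.

We therefore shouldn't go ahead as it stands. Let's hold the array and first run the three pools at one dose and two recovery times, measuring nascent cyclin transcripts by qPCR and cyclin half-lives by a short chase, with and without proteasome inhibition. We should take DNA-content profiles alongside, to see whether any differences simply track phase. Those rates will be our basis for apportioning the mechanisms under those conditions, and we can then use the array to map ligase dependence across dose and time.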